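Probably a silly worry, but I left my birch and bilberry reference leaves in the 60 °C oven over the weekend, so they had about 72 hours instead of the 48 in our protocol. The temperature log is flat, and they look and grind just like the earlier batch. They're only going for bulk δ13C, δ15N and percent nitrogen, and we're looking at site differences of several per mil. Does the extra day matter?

No, the extra day doesn't matter for those measurements, so go ahead and use them. Drying leaves at 60 °C for 48 to 72 hours is routine for bulk δ13C, δ15N and percent nitrogen. Once the water has gone, very little changes at that temperature. Most leaf nitrogen is in protein, which stays put, and any further loss of volatile compounds should be negligible beside site differences of several per mil.

The flat log rules out overheating, which would have been the main concern. You can pool the results with the earlier batch without a correction or a comparison run. Just record the 72 hours in your notebook and write "dried at 60 °C for 48 to 72 hours" in the methods.

From here, grind and weigh them as usual. Keep the powders in tightly capped vials or a desiccator, because dry leaf picks up moisture from the air, and that extra weight makes percent nitrogen read slightly low.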